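Skimming, I would take puromycin signal in an axon as proof that protein was made there, since the drug tags new chains. But a short pulse given only to cell bodies can also light up distant axons, possibly through rapid transport or spread of the drug.

My PET reading is similar. Injected cells carry a radioactive metal, release it on dying, and seem to have colonised bone when the metal collects there. Both methods locate the label faithfully while concealing its journey.

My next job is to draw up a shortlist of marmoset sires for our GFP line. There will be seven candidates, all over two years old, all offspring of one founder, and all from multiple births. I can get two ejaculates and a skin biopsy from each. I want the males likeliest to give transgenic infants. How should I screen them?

Could my label have travelled too? Littermates exchange blood stem cells, so a carrier sibling's cells are my cell bodies, and sperm might be my axons or bone. That last transfer is conjecture, but the error would put non-carriers on my list. I can't block an exchange that ended before birth, so I need independent evidence.

The observations are few, but a non-carrier's sperm can fluoresce substantially while testing negative for transgene DNA. I will therefore run PCR on sperm and on skin fibroblasts, first depleting blood cells by freezing, thawing and reculturing for five days or more. I'll include a host-gene control, repeat doubtful results on purified sperm, and shortlist only double positives.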